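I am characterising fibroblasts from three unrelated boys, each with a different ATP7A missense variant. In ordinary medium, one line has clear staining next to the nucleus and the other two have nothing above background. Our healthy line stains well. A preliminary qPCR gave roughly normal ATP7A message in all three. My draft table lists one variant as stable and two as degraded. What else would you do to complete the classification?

Change "degraded" to "unresolved" until you have a Western blot. Endogenous ATP7A shows up because it is packed into the trans-Golgi network (TGN), and even wild-type protein fades when copper scatters it. Given your qPCR, dispersed protein is the leading possibility for both blank lines.

1. Repeat the staining with a Golgi marker, chelating copper with bathocuproine disulphonate in one set and loading copper in another. Include healthy and ATP7A-deleted cells. Golgi signal that vanishes with copper indicates regulated trafficking, and signal that stays indicates trapping. A line that is blank in both remains unresolved.

2. Blot each unresolved line beside those same controls, with equal loading. This is the decisive experiment. A band of normal strength means that the variant is present but does not concentrate in the TGN.

3. Where the band is faint or missing, confirm the transcript level and sequence RT-PCR products spanning the mutated exon. Your qPCR alone is insufficient, because an apparent missense change can cause exon skipping while total RNA stays normal.

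4. If protein is low and the RNA passes both checks, suspect instability. Load cultures grown at 30 °C and 37 °C on one gel. A stronger band at 30 °C supports defective folding.

5. Express each variant cDNA in yeast lacking the copper pump Ccc2, verify expression, and test growth under iron limitation. Rescue shows that the variant can work, but cDNA bypasses splicing, so it does not prove that the boy's cells make active protein.

Dispersed variants tend to keep some activity and accompany milder disease, while trapped ones tend to be inactive and severe. These patterns come from few lines and cannot predict a child's course or response to copper treatment. Before placing any variant in vesicles or the plasma membrane, confirm that location by fractionation or surface labelling.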